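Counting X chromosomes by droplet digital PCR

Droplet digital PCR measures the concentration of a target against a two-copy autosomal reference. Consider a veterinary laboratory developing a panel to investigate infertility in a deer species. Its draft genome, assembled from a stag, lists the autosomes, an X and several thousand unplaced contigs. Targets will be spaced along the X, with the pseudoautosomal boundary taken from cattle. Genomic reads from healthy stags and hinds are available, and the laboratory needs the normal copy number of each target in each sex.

Establish each target's linkage from local read depth in both sexes before ordering probes. The stag had a Y, and megabases of it may have been assembled into the X or an autosome. A target labelled X could therefore give zero copies in a healthy hind. Neither the cattle boundary nor average depth across the X would warn you.

1. Map DNA reads from about three animals per sex, at roughly 15-fold coverage, and divide each animal's depth by its autosomal depth.

2. Plot depth by sex in windows along every chromosome, widening them until autosomal ratios are stable. Average each unplaced contig, skipping those with very few sites. Retain positions with zero coverage, because demanding reads in both sexes deletes the evidence.

3. Calculate S = 1 − (mean female depth / mean male depth), and classify each window.

|S|Working class|Copies in hind|Copies in stag|
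|---|---|---|---|
|Below −0.5|X-specific|2|1|
|−0.5 to 0.5|Autosomal or pseudoautosomal|2|2|
|Above about 0.7|Candidate Y|0|1, if single-copy|

4. Adjust these limits to the peaks in the histogram of S, leaving intermediate windows unassigned. Find Sry by homology to see how known Y sequence scores. Mismapped reads can supply female coverage, so a quarter or so of Y fragments may miss the cutoff. Young, little-diverged sex chromosomes can even score near zero.

5. Check that candidates have coverage in every stag and much less in every hind, and that any expression is confined to males. Confirm them by male-specific PCR.

6. Remove misplaced blocks from both the X panel and the choice of autosomal references. Set normal copy numbers from the measured classes.

Depth cannot locate a block on the Y, and primers within it may also amplify a similar X copy. Run each finished assay on healthy animals of both sexes before using it diagnostically.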